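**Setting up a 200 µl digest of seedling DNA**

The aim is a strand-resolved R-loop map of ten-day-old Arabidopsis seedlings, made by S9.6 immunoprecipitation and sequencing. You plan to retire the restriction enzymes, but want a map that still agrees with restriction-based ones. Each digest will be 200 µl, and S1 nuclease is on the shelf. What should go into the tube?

**Action:** Add 10 U of mung bean nuclease to each 200 µl digest, giving 5 U per 100 µl. Leave it at 37 °C overnight, clean up with phenol-chloroform, and sonicate to around 250 bp before adding antibody.

**Reason:** Seedling DNA prepared this way yields strand-specific maps that agree closely with restriction-based ones, with much less bias toward restriction sites. Although S1 also attacks single strands, the same number of units gives much worse agreement and fainter known peaks. Leave the S1 on the shelf and use the mung bean enzyme.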